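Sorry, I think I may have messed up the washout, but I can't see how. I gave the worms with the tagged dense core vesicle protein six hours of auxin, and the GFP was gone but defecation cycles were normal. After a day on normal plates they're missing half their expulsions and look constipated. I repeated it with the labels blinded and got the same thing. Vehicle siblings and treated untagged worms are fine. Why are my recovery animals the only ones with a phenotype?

Your washout is probably fine. The blinded repeat and clean controls point to a real effect of depletion that takes time to appear. Behaviour can lag protein loss by many hours, and protein can stay low for days after auxin is removed, so your recovery animals may really have had 30 hours of depletion. The first two causes below can therefore act together.

1. Most likely, the protein is needed to make or load new vesicles. Those made before treatment could sustain signalling at six hours, with the defect emerging as they run out and lasting until they are replaced. That would fit expulsion, which depends on the intestine releasing the peptide NLP-40 to activate the AVL and DVB neurons. The remedy is to score later and allow longer for recovery.
2. The protein may well still be depleted. Degradation can continue after transfer and resynthesis is often slow, so a functional remnant too dim to see at six hours may since have gone. Measure GFP against vehicle siblings 24 hours after washout. If it is low, try a lower auxin dose, rinse the worms, and transfer them again after an hour to limit carryover.
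3. Less likely, the return of the protein causes the trouble, for instance through overshoot or mislocalisation. Suspect this only if worms kept on auxin stay normal.

The quickest test is to split one synchronised batch into continuous auxin, a six-hour pulse and vehicle. Score GFP and expulsions at 6, 12, 18, 30, 54 and 78 hours from the start, watching ten cycles in about ten animals per group. Record expulsions per posterior body contraction separately from cycle length, and keep the controls age-matched, since defecation changes with age.

If continuous auxin also produces the defect, the washout is cleared and you have the onset time. GFP returning fully before expulsions recover then supports the first explanation, while both returning together favours the second.

The vesicle idea is only a hypothesis. To test it directly, follow tagged NLP-40 if your TIR1 is intestinal, or a neuropeptide reporter if it is neuronal, using coelomocyte uptake to measure secretion. If expulsions never recover while GFP stays below control levels, they may simply need more protein, so don't conclude that the damage is permanent. Test reversibility with the shortest pulse that still gives the delayed defect, since protein tends to return better after shorter exposures.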